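What else can earn a high score? I've been reading about games in which partners win by pressing buttons together. People who just react at top speed often win without coordinating, since their reaction times bunch up.

Yeast screens have a related trouble. Cells that add little volume before committing to division look as though they cut the wait short, when they may just grow slowly. Both times, an unscored trait masquerades as the interesting one.

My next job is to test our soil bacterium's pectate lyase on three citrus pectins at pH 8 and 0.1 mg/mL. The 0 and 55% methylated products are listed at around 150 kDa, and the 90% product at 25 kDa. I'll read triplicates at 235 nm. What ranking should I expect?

One sample is extreme in two ways, so its result will blend both effects. Shortness could be my version of haste or slow growth. Several lyases run faster on smaller pectins, so the 90% product may rank misleadingly high. That's only a correlation, and I can't predict the winner.

Since length can outpredict methylation, I'll measure both, and find a pectin near 80% whose size-exclusion profile matches the others. I also need to remember that methylation can shift Km tenfold while Vmax moves only about threefold or less. A lead at 0.1 mg/mL could vanish or reverse higher up, so I'll run 0.01 to 2 mg/mL and compare Km and Vmax/Km.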